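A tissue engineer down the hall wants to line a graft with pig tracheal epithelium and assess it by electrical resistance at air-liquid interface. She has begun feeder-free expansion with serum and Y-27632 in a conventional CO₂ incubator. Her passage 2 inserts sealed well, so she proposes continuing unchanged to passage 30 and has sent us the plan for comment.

Her early success may not carry forward. Pig cells from below the trachea, expanded that long in ambient oxygen, look healthy but nearly always detach on differentiation, regardless of the oxygen supplied then. The same is plausible, though untested, for tracheal cells. She should split a fresh isolate, growing the main stock at 2% O₂ and a comparison stock in air. Near passage 30, she should differentiate both at ambient oxygen with Y-27632 maintained, and let at least three weeks of attachment and resistance readings decide which lines the graft.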